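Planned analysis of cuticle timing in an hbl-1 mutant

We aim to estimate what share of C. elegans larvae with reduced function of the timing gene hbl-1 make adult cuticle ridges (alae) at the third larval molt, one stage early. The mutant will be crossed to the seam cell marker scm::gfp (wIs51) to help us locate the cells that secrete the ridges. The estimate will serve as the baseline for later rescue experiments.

The baseline will be accepted only after marked mutants have been compared with unmarked ones. In another precocious C. elegans mutant, the lin-42(ox461) null, wIs51 takes early alae from essentially every animal to almost none. Whether hbl-1 mutants respond likewise is an open question. If they do, our baseline would be too low and unrescued animals would already look rescued. Finding out costs one extra strain.

1. From the marker cross, we will keep sibling hbl-1 lines with and without wIs51, to limit background differences.
2. Both will hatch on OP50 at low density and grow in parallel at 20°C. Plates that exhaust their food will be discarded, because starvation can itself suppress precocious alae.
3. We will take at least 20 larvae per line at the third molt, matching their stage by anatomy, including the vulva. That number is enough to expose a large loss.
4. Alae will be graded as absent, partial or complete by differential interference contrast, so that neither line needs fluorescence for scoring.
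5. For each line we will calculate (partial + complete)/total and complete/total. The second fraction captures ridges that become patchy without vanishing.
6. If the lines agree on both, we will regard large suppression as excluded and proceed with wIs51.
7. If they disagree, the unmarked line will supply the baseline. The first replacement to try will be elt-5::his-24::mCherry (gaIs233), because it spares the alae frequency of lin-42(ox461). It must pass the same comparison in hbl-1 before use.

Marked wild-type animals cannot replace this control, since they make no early alae in the first place. Nor can seam cell counts, which remain normal in lin-42 nulls whose alae wIs51 has suppressed.

Rescue experiments will begin in a marked line that passes, or otherwise in the unmarked mutant.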